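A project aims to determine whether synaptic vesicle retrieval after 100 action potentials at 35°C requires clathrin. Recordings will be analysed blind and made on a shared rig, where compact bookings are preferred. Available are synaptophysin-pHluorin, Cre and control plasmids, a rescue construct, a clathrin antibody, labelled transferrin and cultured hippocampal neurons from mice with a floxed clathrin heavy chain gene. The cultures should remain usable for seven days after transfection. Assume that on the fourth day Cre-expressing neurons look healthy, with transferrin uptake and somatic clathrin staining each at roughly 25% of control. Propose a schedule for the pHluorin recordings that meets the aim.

The decay of pHluorin fluorescence reports retrieval and reacidification of synaptophysin at boutons. To read a normal decay as clathrin independence, I need those boutons to have too little clathrin to do the job. What I have on day four is a quarter of the normal staining in the soma and a quarter of the normal transferrin uptake, which is largely somatodendritic.

Those measurements agree, so I am satisfied that Cre has worked, and healthy cells make general toxicity a lesser concern. But excision only stops new supply, leaving existing protein to decay. Terminals concentrate and reuse clathrin, and may lose it more slowly than the soma. Even a true quarter might be enough to retrieve the vesicles released by 100 action potentials, although labs report mixed results on how much clathrin, if any, retrieval needs at this temperature. The remaining transferrin uptake itself suggests that the pathway still operates. A normal trace on day four would therefore be ambiguous, however well blinded.

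Waiting should deepen the depletion, and the cultures allow three more days. The risk is that depleted neurons deteriorate and retrieve slowly for indirect reasons. The rescue construct ties any defect to clathrin loss, though it cannot prove a direct role, and the traces will show whether exocytosis remains robust. Recording daily from day four would give a time course, but would spend shared rig time mostly on the least decisive days.

I would book one compact block on days six and seven for each culture preparation, weighted towards day seven, interleaving coded control, Cre and rescue coverslips at 35°C. My one added check would be to fix the recorded coverslips and measure clathrin in pHluorin-positive boutons, which needs no recording time.

If retrieval is slowed, with exocytosis preserved and rescue restoring it, I would conclude that normal retrieval depends on clathrin. If it is normal and bouton clathrin is near background, I would conclude that clathrin is largely dispensable for this stimulus. If it is normal and appreciable clathrin remains, I would report only that retrieval tolerates that degree of depletion, leaving the requirement unresolved.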